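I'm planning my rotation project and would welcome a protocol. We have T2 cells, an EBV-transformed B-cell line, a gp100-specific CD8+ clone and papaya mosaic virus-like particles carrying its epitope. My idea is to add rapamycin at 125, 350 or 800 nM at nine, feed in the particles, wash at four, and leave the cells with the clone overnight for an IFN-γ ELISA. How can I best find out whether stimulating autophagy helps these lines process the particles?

Plan for IFN-γ to go down. In both lines, rapamycin reduces the response despite extensive washing, and it does so even with minimal peptide, which needs no processing. That probably reflects suppression of a step both antigens share. Particles alone could therefore mislead you, and your most important addition is a matched peptide arm.

1. **Titrate the antigens.** Obtain the minimal gp100 peptide. In each line, find peptide and particle amounts that give similar responses on the rising part of the curve. Excess peptide could conceal suppression.

2. **Run a pilot.** Compare rapamycin with vehicle using that peptide amount and your intended schedule and washes. If IFN-γ holds steady, general suppression is unlikely under your conditions.

3. **Pair the antigens throughout.** Run peptide beside particles with vehicle and at all three doses in both lines. Keep solvent, cell numbers and handling equal, and repeat on separate days. This makes suppression visible, though it does not prevent it.

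4. **Measure particle uptake.** You will need it for interpretation. Don't drop the peptide because uptake, viability and surface MHC-I look fine in the first three hours, as they give no warning.

5. **Calculate two ratios.** For each line and dose, divide treated particle IFN-γ by vehicle particle IFN-γ, and do likewise for peptide. Test the ratios directly against each other.

6. **Locate the suppression.** Set up untreated, peptide-loaded cells with the clone. Add your usual number of washed, antigen-free cells pretreated with rapamycin or vehicle. A fall points to drug carryover or another transferable factor. No fall suggests that treated cells are poorer stimulators, although drug transfer during direct contact remains possible.

When you write up, make no processing claim where the ratios match. Where they differ in either direction and uptake does not explain it, report a possible processing effect and take that condition forward.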